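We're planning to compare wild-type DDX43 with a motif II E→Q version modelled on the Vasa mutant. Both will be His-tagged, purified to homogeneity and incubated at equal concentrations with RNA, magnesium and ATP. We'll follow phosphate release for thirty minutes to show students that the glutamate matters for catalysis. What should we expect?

You are transplanting a mutation from a related enzyme, and its consequences don't always travel together. Catalysis may stop in both proteins while binding changes in opposite directions. Indeed, E→Q traps Vasa's partners but weakens DDX43's recovery of Argonaute, although RNA clamping persists. Someone hunting partners should begin with wild type in 1 mM EDTA without magnesium or ATP, and test magnesium plus nucleotide too.

That defect matters only when the readout depends on keeping a partner. Your tubes contain no partner protein, and you are measuring phosphate, so poor Argonaute binding cannot change the answer.

Expect phosphate to accumulate with wild type and stay near background with the mutant. Go ahead with both proteins, keeping the magnesium and ATP.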